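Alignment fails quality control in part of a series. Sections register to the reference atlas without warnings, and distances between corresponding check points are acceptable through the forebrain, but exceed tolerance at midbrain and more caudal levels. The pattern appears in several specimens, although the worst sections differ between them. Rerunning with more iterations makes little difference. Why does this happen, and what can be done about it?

The likeliest cause is that caudal sections are matched to the wrong atlas plane. The brainstem bends differently in each specimen during fixation and embedding, so an angle that suits the forebrain fails further back. More iterations cannot fix that.

Inspect the worst sections. If dorsal and ventral structures suggest different atlas levels, set position and tilt separately for the caudal series, anchoring every few sections, then register again. If the level is right but cortex or cerebellum has shifted relative to the brainstem, mask and register those pieces separately. If the level mismatch grows steadily, check section spacing and missing sections.

For remaining failures, add manual landmarks on the aqueduct, fourth ventricle and major tracts, keeping them separate from your check points so that quality control stays independent. If hand-placed check points still fail where overlays look right, the marking itself may be off, which you can test by marking sections simulated from the atlas, blind to their known transforms.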